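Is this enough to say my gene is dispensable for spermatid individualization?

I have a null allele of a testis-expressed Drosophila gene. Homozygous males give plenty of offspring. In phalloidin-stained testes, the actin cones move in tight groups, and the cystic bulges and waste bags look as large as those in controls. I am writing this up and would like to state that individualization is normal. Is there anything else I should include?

Best answer: You need transmission electron microscopy of mature cysts before you can say that. Good and failed cysts can share a testis, so the good ones keep the male fertile. Cones can also travel together without wrapping the spermatids or stripping their cytoplasm. Everything you describe is compatible with complete failure in about half the cysts. Evidence on how often this happens is thin, so check your own line as follows.

1. Decide beforehand how large a difference from controls you would accept as normal.
2. Cross-section testes from several mutant males and matched controls, all two to four days old.
3. Select mature cysts, since young ones normally share cytoplasm. Look for a central position and differentiated mitochondrial derivatives, with an electron-dense major derivative. Darkening starts before individualization, so measure how often these criteria admit unfinished cysts in controls.
4. Score enclosure. All 64 spermatids should have their own membrane around one axoneme and its derivatives. Several axonemes in common cytoplasm indicate failure.
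5. Score cytoplasm removal separately, because enclosed spermatids can still carry large fingers of cytoplasm. Active effector caspase staining that lingers behind the bulge supports failed clearance, provided your mutant stains at all.
6. Report the defective fraction per male, counting each cyst once. Zero failures in n independent cysts gives a 95% upper bound of about 3/n, or 10% for 30. Clustering within males makes that optimistic.
7. Check mitochondrial differentiation and axonemal tubulin polyglycylation. If either is abnormal, any individualization failure may be secondary.

Call the line normal only if both scores fall within your margin. Partial failure means the gene contributes without being absolutely required, and double mutants can test for overlapping pathways. If you cannot get sections, write that males are fertile and cone movement appears normal, and leave the requirement open.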